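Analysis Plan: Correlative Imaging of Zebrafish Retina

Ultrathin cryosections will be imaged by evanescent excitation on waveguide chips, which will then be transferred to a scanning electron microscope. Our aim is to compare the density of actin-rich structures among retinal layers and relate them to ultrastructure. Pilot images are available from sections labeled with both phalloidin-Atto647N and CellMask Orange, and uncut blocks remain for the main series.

Actin will be quantified on sections that have never contacted CellMask, with membranes stained on adjacent sections on separate chips. The fluorescence stage still relies on a waveguide, where co-staining leaves dense deposits of actin label. An overlay could wrongly assign these to whatever organelle lies at that position. Substituting Atto565 would leave the problem intact, since it arises from pairing the stains.

Both sections will carry Sytox Green for matching. Each will be registered to its own electron micrograph, and comparisons between sections will be restricted to layer structure. Actin images must show plausible anatomy and spot-free waveguide beside the tissue.

Because membrane dye adheres to the chip, membrane recording will begin only after illumination through the waveguide has brought the off-tissue signal to a plateau.

Pilot images will be used descriptively, with scattered dense spots excluded and identified as probable co-staining artifacts. As the effect is only qualitatively documented, we will image phalloidin with and without CellMask under identical conditions. If both show spots, we will investigate other causes.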